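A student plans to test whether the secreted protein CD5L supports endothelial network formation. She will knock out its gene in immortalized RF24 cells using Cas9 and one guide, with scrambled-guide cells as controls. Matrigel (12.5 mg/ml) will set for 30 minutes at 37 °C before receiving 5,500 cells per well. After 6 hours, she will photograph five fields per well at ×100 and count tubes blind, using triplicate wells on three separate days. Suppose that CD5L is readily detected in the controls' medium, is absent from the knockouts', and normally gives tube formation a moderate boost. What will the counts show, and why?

Let's start with what the cells need to make a network. On set Matrigel at 12.5 mg/ml, endothelial cells attach, pull on the matrix and join into cords within hours. CD5L boosts that process, so removing it should weaken the network while leaving the basic machinery working.

Could the editing itself make the cells poor tube formers? The scrambled controls share Cas9 exposure and handling, although they don't share DNA cutting or this guide's off-target sites. The acute response to cutting should have faded by the time we have expanded the cells and confirmed the knockout. An off-target edit would have to hit a gene relevant to network formation in a large share of the cells. That is unlikely with a well-chosen guide, especially in a pooled population, and nothing here suggests sick cells.

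Could CD5L from serum or Matrigel replace what we removed? It would have to supply nearly as much activity as the controls make themselves. An antibody might miss bovine or mouse protein, but we are taking it that the cells' CD5L normally gives a boost, and we have no sign of a background supply that saturates the response.

So we expect moderately fewer tubes per field in the knockouts, with patchier, less connected networks that still form. The reason is loss of the secreted CD5L that stimulates the producing cells and their neighbours, since six hours is too short for growth differences to contribute much. Adding back recombinant CD5L should move the counts towards control levels and would confirm the cause.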